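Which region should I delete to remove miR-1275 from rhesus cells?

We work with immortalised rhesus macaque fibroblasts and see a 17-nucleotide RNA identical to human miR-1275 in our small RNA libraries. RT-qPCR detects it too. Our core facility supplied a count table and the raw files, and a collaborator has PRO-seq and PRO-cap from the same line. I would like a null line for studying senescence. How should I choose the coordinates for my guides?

Most people would lift over the human hairpin and cut around it. That might work, but it assumes a single source. Older assemblies lack most ribosomal DNA (rDNA), and human miR-1275, although annotated on chromosome 6, also matches a transcript from the rDNA spacer promoter. That transcript has counterparts in some other primates. I would proceed as follows.

1. Search the most complete macaque assembly available, ideally telomere-to-telomere, using only the mature sequence. A hairpin query can miss sites with different flanks. Expect about 2G/4^L chance hits for genome size G and length L, or around 0.4 here.

2. Realign your raw files, allowing multimappers and turning off rDNA removal. Quantify against a small reference holding one whole macaque rDNA unit with its intergenic spacer, the annotated locus and housekeeping controls. Remember that the unit collects signal from many copies.

3. Compare the sites on the correct strand. PRO-cap gives starts and PRO-seq gives nascent 3′ ends. Look for boundaries that fit your RNA and for reads continuing into distinguishing sequence.

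4. If a hit falls in the transcribed spacer, ribosomal precursor signal will swamp PRO-seq. Use NET-seq prepared with α-amanitin and rRNA depletion, and seek reproducible peaks about 50 nucleotides wide with predicted hairpins. Confirm any boundaries in a second cell type.

5. Estimate the surviving fraction as mature output from other sites divided by total mature output. Neither nascent signal nor copy number supplies this, since transcripts may never mature and many repeats are silent.

6. Above all, measure the mature RNA in sequence-confirmed deletion clones and parental fibroblasts. Use a synthetic RNA pool without the target as your blank. Dicer or Microprocessor knockdown is no shortcut, because rDNA-matching RNAs often persist through it.

Evidence is mixed even in human cells, and the ordinary deletion may remove the entire signal. Let step 6 decide whether your line is null.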